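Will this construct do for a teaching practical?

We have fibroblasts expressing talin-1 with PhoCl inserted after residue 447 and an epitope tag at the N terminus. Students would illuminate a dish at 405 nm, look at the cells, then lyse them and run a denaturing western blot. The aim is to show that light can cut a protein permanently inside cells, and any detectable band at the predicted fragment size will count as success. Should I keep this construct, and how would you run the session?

Yes, keep it. PhoCl at that talin site causes trouble when cell collapse is used to judge whether the linkage is needed. Cells stay spread even after minutes of intense violet light, so an essential connection can seem unnecessary. That question calls for AsLOV2(V416L)-Zdk2 with weak blue pulses, a light-insensitive control, confirmed release and mechanical stress.

Your students need only some molecules permanently cut, and they will detect the product itself. PhoCl suits that job. The noncovalent pair would be useless here, since its chains run separately on a denaturing gel with or without illumination.

1. Calculate the expected sizes of the intact fusion and the tagged fragment. Include the tag and the portion of PhoCl that stays on the talin head.

2. Plate matched dishes and shield them from violet light. Include cells without the construct to reveal nonspecific antibody bands.

3. Leave one expressing dish unlit, and give the others a series of 405 nm exposure times. Illuminate as much of each dish as possible, because unlit cells dilute the product.

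4. Lyse all dishes in the same way, with protease inhibitors, and heat the samples in SDS sample buffer. Denaturation separates cut pieces whether or not they had parted in the cell.

5. Load equal amounts of protein on a gradient gel that covers both sizes, transfer, and probe for the tag and a loading control.

6. Look for a band of the predicted size that appears or strengthens with illumination. The unlit lane matters because cellular proteases can also cut talin between its head and rod.

Tell the students that cells which remain spread are compatible with a successful cut, and that their shape says nothing here about whether talin is needed. Go ahead with PhoCl, and score the practical by the light-dependent band.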